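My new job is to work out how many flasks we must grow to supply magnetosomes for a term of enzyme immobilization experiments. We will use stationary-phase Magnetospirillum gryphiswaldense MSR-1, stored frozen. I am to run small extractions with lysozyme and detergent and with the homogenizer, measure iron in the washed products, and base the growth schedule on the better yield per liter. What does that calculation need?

The arithmetic is just the iron we need divided by the iron recovered per liter. But we can attach enzyme only to released particles. If my yield includes iron locked in bacteria, I will schedule too few flasks.

That is a real concern with the reagent. At roughly 90% lysis, whole MSR-1 cells come through ten magnetic washes and a 60% sucrose cushion, so I cannot rely on cleanup. Such products also hold more iron than mechanical ones. Magnetite accounts for only about a quarter to a little under half of cellular iron, so leftovers could bring plenty besides crystals. Still, that explanation is unproven, and the reagent might instead make free particles clump and collect better. I won't discount the yield by percent lysis.

My baseline will be homogenization, which avoids the carryover seen in electron micrographs. I need a 10% (w/v) suspension in 50 mM HEPES, 5 mM EDTA, pH 7.4, at 4°C, passed once at 10 kpsi. A few percent of cells escape that pass, yet the iron is similar to that from nearly complete sonication.

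Before the enzymatic figure can enter my schedule, I need to do four things.

1. I will disperse both products and count cells with phase contrast as well as a DNA stain, so that cells emptied of DNA still register.
2. I will add a known number of cells to a portion and check that I find them.
3. I will measure iron per cell in a reserved sample of the starting culture.
4. I will multiply that by each product's cell total, giving an upper estimate that flags risk without identifying the source of the excess.

If the estimate is minor relative to the gap and no clumps could hide cells, I will use the better uncorrected yield. Otherwise, I will re-extract mechanically and calculate the flasks from that.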